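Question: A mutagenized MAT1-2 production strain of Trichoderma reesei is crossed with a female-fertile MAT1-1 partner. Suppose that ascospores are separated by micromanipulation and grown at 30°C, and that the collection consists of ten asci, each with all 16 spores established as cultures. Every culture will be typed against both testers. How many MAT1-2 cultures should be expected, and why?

Model answer: Predicting a ratio among cultured offspring of a mutagenized parent normally needs caution, because unequal survival can remove one allele more often than the other. Random viable progeny of RutC30 and a CBS999.97 derivative, for instance, are only about a quarter MAT1-2, possibly because rearrangements kill some spores.

For survival to distort a ratio, however, some products of the meioses being scored must be missing. None is missing here. Each ascus holds the four products of one meiosis, multiplied by mitosis to 16 spores, and all are in the collection. Deaths in other asci cannot change their contents. The ordinary Mendelian prediction therefore applies without correction: barring rare irregular segregation, each ascus gives eight of each type, so expect 80 MAT1-2 cultures among the 160.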